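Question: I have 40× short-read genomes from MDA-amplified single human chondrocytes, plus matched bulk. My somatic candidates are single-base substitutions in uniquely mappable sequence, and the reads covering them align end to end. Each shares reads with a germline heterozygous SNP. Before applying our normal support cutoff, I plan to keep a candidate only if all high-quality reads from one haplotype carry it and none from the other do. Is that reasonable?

Best answer: Yes, keep that rule. Perfect agreement becomes costly when calling deletions, because reads crossing a junction can be misplaced or wrongly clipped and then pass for reference. Roughly a third of real deletions can be lost that way, so there you would forgive one such read and fit a support threshold for each cell.

Your candidates are substitutions on uniquely placed, fully aligned reads, so there is no junction to mishandle. A good reference base on the mutant haplotype counts against the call. Require full agreement, then apply your normal cutoff.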